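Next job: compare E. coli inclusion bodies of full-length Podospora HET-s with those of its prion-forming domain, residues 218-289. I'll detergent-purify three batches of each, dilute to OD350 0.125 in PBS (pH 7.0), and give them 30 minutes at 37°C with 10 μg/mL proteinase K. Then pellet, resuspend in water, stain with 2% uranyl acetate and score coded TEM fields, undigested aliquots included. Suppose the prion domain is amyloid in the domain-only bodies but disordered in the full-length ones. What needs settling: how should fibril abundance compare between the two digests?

The main thing I'd weigh is whether digestion could create fibrils. Proteinase K might release the prion domain from full-length HET-s, allowing it to assemble and make the two preparations look alike. That requires assembly to outrun further cleavage.

As a rough estimate, OD350 0.125 represents tens of micrograms of protein per millilitre, or around 1–3 μM full-length chains. Your protease is about 0.35 μM, so there is one enzyme for every few chains, and it should remain active throughout. An exposed, disordered 72-residue segment offers many cleavage sites and should last seconds to a few minutes. Unseeded assembly at that concentration would probably take tens of minutes or longer. Even allowing for higher local concentrations inside the bodies, destruction should win, leaving little intact domain to assemble during pelleting or staining.

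Conversely, could this much enzyme erase the existing amyloid? The folded HET-s prion core is strongly protease resistant, so thirty minutes should mainly remove surrounding material and expose fibrils. Equal turbidity does not mean equal domain content, since the domain is only a quarter of full-length HET-s, but that fourfold difference is small beside the expected difference in survival.

You should see abundant fibrils or bundles in the domain-only digest and few or none in the full-length digest, which should leave a smaller pellet of mostly amorphous remnants. Both undigested samples may look like dense particles, so greater fibril visibility after digesting the domain-only bodies would be consistent with uncovering amyloid already present.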